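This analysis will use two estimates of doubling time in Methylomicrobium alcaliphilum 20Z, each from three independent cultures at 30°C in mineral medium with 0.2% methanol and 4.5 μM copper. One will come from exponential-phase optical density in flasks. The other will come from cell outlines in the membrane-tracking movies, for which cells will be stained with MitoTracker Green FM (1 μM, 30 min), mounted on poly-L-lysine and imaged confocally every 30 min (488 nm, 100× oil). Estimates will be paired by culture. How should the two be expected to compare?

The main thing to consider is whether staining, illumination and attachment would slow the cells. Polylysine's reputation for harming bacteria comes largely from organisms such as E. coli near neutral pH, where a strongly charged coating perturbs the envelope. Strain 20Z has a protein S-layer and normally grows in salty medium near pH 9, which screens and partly reduces that charge. Poor adhesion seems likelier than poisoning.

MitoTracker was designed for mitochondria, but here it only has to outline cells, and a single pulse is diluted as they grow. One modest scan every 30 minutes is also a small light dose. These stresses would have to slow growth by roughly 20% or more to stand clear of ordinary culture variation, which is possible but not the likeliest outcome.

Mounting could also restrict the carbon supply, but methanol is dissolved and ample for a sparse layer of cells, provided the chamber has air and does not dry out.

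I would expect the paired estimates to agree approximately, at several hours per doubling, with the movies noisier and perhaps slightly slower. Keep the mounted cells in growth medium at 30°C, and fit summed cell volume per lineage after any settling lag.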